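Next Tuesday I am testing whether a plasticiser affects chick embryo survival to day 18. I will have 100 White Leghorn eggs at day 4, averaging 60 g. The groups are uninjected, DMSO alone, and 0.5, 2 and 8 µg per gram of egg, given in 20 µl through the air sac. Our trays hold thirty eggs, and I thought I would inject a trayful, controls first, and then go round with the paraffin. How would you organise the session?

Finish each egg before picking up the next: inject, seal and lay it on its side within seconds. Waiting upright for even a few minutes reportedly increases deaths, probably because the embryo floats right under the DMSO. Your controls would wait longest, which could hide real toxicity.

1. Incubate horizontally at 37.5°C and 60% humidity. Candle, mark the air sacs, randomise and interleave the groups.
2. Calculate concentration as dose × egg mass ÷ volume. You need 1.5, 6 and 24 µg/µl.
3. Set out labels, molten paraffin and a rack that holds eggs sideways.
4. Disinfect and drill one egg, then deposit 20 µl without piercing the inner membrane.
5. Seal it and lay it down immediately. Write your notes afterwards.
6. Continue incubating horizontally in random positions, turning every six hours.

This advice comes from experience rather than controlled testing, so pilot DMSO against uninjected eggs. If vehicle losses far exceed one in ten, examine time upright and membrane damage before reducing the volume. Should the plasticiser seem harmless, confirm that it reached the tissues at each dose.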